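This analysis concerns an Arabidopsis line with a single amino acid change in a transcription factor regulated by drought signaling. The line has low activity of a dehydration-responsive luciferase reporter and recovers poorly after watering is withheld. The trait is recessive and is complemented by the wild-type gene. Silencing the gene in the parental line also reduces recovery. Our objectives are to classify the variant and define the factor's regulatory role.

The primary comparison will be luminescence in silenced versus empty-vector mutant plants, with parental controls and confirmed silencing. Recovery will be analyzed separately, because a locked repressor can be recessive and complementable while sharing drought sensitivity with silenced plants.

Restored luminescence will indicate a harmful activity of the variant. Loss of function will be assigned only if silencing produces no reversion and no phenotype exceeds the null's severity.

Normal function will be inferred from endogenous targets in two knockout lines and the parent, both watered and dehydrated. Lost induction will indicate a positive role, while normal watered expression will leave repression open.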